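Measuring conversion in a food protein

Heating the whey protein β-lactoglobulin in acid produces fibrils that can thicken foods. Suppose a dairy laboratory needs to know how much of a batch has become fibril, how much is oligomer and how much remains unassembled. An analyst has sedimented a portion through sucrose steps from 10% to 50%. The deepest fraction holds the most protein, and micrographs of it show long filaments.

Seeing filaments does not establish how much of a fraction's mass they represent. Dense oligomers can share the deepest layer and inflate the apparent yield. This behavior is known mainly from one γ-synuclein variant, so it must be tested for whey protein by removing fibrils before the gradient.

1. Resuspend the batch without sonication and save an aliquot.
2. Centrifuge in sucrose-free reaction buffer for 30 minutes at 100,000g. Determine s, the ratio of supernatant concentration to that of the saved aliquot.
3. Promptly spin the supernatant through 10–50% sucrose for 4 hours at 113,000g, alongside unheated protein, known fibrils and the complete batch.
4. Assay all fractions, allowing for their volumes, and check recovery. Call the proportion of recovered supernatant protein in the unheated control's zone m. Everything deeper counts as oligomer.

The fibril fraction is 1 − s, the unassembled fraction is s × m, and the oligomer fraction is s × (1 − m).

Validate the separation by microscopy. The pellet should be fibrillar, and the bottom of the supernatant gradient should be free of filaments. If short ones persist, extend the first spin and verify that it clears the known fibrils.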